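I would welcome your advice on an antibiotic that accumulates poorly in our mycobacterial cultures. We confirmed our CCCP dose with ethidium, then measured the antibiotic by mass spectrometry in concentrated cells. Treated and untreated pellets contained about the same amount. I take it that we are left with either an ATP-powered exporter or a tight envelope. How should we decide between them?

Keep a third possibility open, which is a proton-driven pump. Ethidium's response does not guarantee that CCCP will reveal export of your antibiotic. This failure is thinly documented and unexplained. Repeat under matched conditions, but let genetics guide the decision.

1. Select sensitizing knockdowns across transporter families and induce them for 18–24 hours. Include a non-targeting guide and uninvolved relatives.
2. Stop transport in half of each culture with an hour in paraformaldehyde, using 4% for drug samples and 2% for ethidium.
3. Verify that fixation abolishes ethidium's CCCP response while preserving a known wall defect's effect.
4. Measure pellet drug, normalized to internal standard, starting medium and optical density. Across biological replicates, divide depleted by undepleted values within each half. A live-only rise suggests efflux. A shared rise suggests increased permeability without excluding efflux.
5. Cross-check permeability with calcein AM.
6. Add back guide-resistant active or inactive transporter, comparably expressed with its operon partner. Only active protein should reverse the rise.

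Redundant pumps can conceal a hit, and metabolism-dependent uptake or breakdown makes the fixed comparison unreliable.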